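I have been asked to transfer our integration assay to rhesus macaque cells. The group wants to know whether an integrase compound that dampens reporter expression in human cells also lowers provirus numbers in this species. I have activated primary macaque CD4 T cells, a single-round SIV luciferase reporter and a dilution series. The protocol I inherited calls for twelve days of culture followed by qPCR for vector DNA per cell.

The natural first move is to keep the long culture, since it dilutes unintegrated DNA. But if expressing cells are outgrown, my controls will shed proviruses while treated cultures keep silenced ones, and an effective compound could look useless. That explanation rests on inference from a few human donors, so I must test it in macaques.

I will harvest around day 3 for nested Alu-LTR qPCR, validated for macaque DNA and the SIV LTR and normalized to a single-copy gene. Treated copies per cell divided by vehicle copies per cell will give my integration curve. Dividing vehicle-normalized luciferase per unit protein from that harvest by this fraction will estimate expression per provirus. Raltegravir at matched IC50 multiples will be my reference for reduced integration, although high doses may leave quiet proviruses too.

I will resample the same cultures around day 7 and calculate retention as day 7 copies divided by day 3 copies. If retention rises with dose, late counts measure persistence. If it is even, I can consider a late harvest, after checking retention through day 12.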